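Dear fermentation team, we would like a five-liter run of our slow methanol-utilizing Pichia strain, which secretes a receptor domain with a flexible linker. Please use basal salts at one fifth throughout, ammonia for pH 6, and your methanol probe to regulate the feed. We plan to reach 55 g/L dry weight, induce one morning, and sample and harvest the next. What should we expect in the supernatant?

Dear colleague, overfeeding methanol is the usual fear with a slow strain, but the probe takes care of that.

I'm more interested in your asking a dense culture to live on a dilute medium while only its fuel is tracked. Other ingredients can be exhausted with no outward sign, and output then understates what the cells can do. Oomycetes, which are fungus-like microbes, illustrate this: their mats go on growing in still broth when the free amino acids are almost gone.

Your unwatched ingredient is ammonium. We load it by neutralizing phosphoric acid, so your recipe starts with enough for only about 12 g/L of cells. The pH pump adds more, but doesn't guarantee a reserve. You could get plenty of cells, little protein, and a false impression of weak expression.

In fact, you might get no product at all. Proteolysis in this medium can set in suddenly and finish before your morning sample. Starving cells may release proteases, although that is unproven and the remedy rests on limited process experience. We propose adding 5 g/L ammonium chloride before the initial pH adjustment. We'll check ammonium and keep supernatant every few hours from the glycerol feed onward, then use reducing gels to choose the harvest time with the most intact domain.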